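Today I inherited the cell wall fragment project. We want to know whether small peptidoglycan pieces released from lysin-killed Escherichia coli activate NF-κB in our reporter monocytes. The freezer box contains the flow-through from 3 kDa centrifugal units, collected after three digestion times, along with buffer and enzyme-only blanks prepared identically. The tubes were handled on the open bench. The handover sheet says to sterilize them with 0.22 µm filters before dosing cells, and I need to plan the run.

These samples have already crossed a 3 kDa membrane, which is far tighter than a sterilizing filter. I would worry about filtration if I wanted the total activity of a crude lysin lysate, where the stimulus may sit in aggregates too large to pass. Any such aggregates stayed behind in the centrifugal units, and the small fragments are what we set out to study. I'll follow the sheet.

I'll put samples and blanks through low-binding 0.22 µm filters and confirm sterility on agar. Each well gets 20 µL of sample and about 50,000 monocytes in 180 µL, with several dilutions in triplicate. A known peptidoglycan agonist will tell me whether these cells can respond to this class of molecule. After 20 hours I'll read the reporter, check viability and divide each signal by that of the processed buffer. The enzyme-only blank will reveal anything carried in with the lysin. I'll compare digestion times within the linear range and label the results as activity of the fraction below 3 kDa.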